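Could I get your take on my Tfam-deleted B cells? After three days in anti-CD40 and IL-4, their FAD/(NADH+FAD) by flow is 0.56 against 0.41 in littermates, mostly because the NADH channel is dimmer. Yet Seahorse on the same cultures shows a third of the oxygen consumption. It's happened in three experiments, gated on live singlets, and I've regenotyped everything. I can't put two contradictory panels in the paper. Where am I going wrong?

You probably aren't going wrong, and both panels can be right. Seahorse measures oxygen flux, whereas the optical ratio reflects the amount, redox state and protein binding of the cofactors. Acute respiratory block raises NADH, but B cells with lasting mtDNA defects can miss the usual rise on activation, leaving a higher ratio despite less respiration. This doesn't hold in every system, so check it in yours.

My best bet is that the knockouts have stayed near resting NAD(P)H fluorescence, perhaps through a smaller pool or less of the bright, protein-bound mitochondrial fraction. Next is size, since cells that blast poorly are dimmer, and background in the weak flavin channel can stop the ratio from canceling this out. Third, the live gate may enrich for cells that escaped deletion, though that alone would only move the ratio toward control.

Start with your existing files, comparing each channel separately within narrow, matched scatter gates. If the gap closes, size explains much of it. Also check that Seahorse was normalized to live cells at plating, since extra death would exaggerate the deficit.

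Then equilibrate resting and activated cells of each genotype for 45 to 60 minutes in 10 mM glucose, since glucose availability can change the gap. Split each into vehicle, oligomycin titrated around 10 µM, rotenone plus antimycin A at 1 µM each, and FCCP at about 1 to 5 µM, titrated on controls. Read repeatedly over 10 to 15 minutes at 37°C, or until stable, using a far-red viability dye. Oligomycin should raise NAD(P)H in activated controls, so a flat knockout response supports your Seahorse result.

Rotenone/antimycin gives the reduced ceiling and FCCP the oxidized floor, although only where the chain works. If knockouts sit near their own, lower ceiling, their mitochondrial pool may be largely reduced despite being dim. If they rise substantially and stay up, it is relatively oxidized, which suggests limited NADH supply from the TCA cycle. To firmly separate a smaller pool from a more oxidized one, measure NAD+ and NADH by enzymatic assay or LC-MS. Also check mtDNA depletion in sorted live cells.

When you publish, show both channels, resting controls and the inhibitor responses beside the Seahorse data, and call the measurement an optical redox ratio, without equating it with respiration.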